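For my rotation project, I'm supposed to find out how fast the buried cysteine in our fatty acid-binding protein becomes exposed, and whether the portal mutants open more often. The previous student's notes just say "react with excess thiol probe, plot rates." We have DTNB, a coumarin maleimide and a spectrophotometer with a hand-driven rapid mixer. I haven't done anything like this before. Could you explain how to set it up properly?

Measure the labeling rate across a range of DTNB concentrations and see whether it levels off. You only get the opening rate when the probe catches the cysteine faster than the protein recloses, so one concentration isn't enough.

Start with wild type:

- Desalt into 50 mM phosphate with 1 mM EDTA at pH 7.3, removing all DTT, mercaptoethanol or TCEP, which react with the probes. Delipidate every variant the same way, since bound fatty acid can protect the cysteine.
- Mix to give 10 µM protein and six to eight DTNB concentrations from 0.1 to 5 mM at 25 °C. Check the stock's pH, because DTNB is acidic.
- Follow 412 nm for at least five half-lives, in triplicate, subtracting a DTNB-only blank. One cysteine should give about 0.14 absorbance units over 1 cm.
- Confirm the thiol count in 6 M guanidinium chloride, and run glutathione as an exposed-thiol reference. If there are other cysteines, you also need a control lacking the buried one.

Fit each trace to an exponential, then plot the observed rate against probe concentration, [P]. For a mostly closed protein, kobs = kopen × kchem[P]/(kclose + kchem[P]), where kchem is the rate constant for an exposed thiol.

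A plateau is your candidate opening rate. Check it with the maleimide, ideally in a fluorimeter or by quenching time points with excess thiol and imaging a gel. The same plateau with both probes is good evidence, whereas different plateaus suggest that a probe binds in the cavity before reacting, a real possibility with this protein. More probe can't speed up a step that follows binding, so in that case treat the higher plateau as a lower limit on opening. Repeat the check for each mutant, since a substitution could change that step without changing opening.

A straight line means the protein recloses many times before reacting. Dividing the slope by the glutathione rate constant then estimates the fraction of time it is open. You can still compare mutants that way, but you can't say they open more often.

If the reaction is mostly over before your first reading, cool the samples or borrow a stopped-flow. If it takes hours, try pH 8 for all variants.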